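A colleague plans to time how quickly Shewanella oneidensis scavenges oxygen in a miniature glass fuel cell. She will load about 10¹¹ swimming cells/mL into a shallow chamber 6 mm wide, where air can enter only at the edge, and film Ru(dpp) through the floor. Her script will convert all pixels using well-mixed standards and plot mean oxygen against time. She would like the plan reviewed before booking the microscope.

The chamber's middle lies millimetres from air, behind a very dense population of respiring cells. Under such conditions, E. coli forms an oxygen-free core of concentrated, immotile cells, whose dim fluorescence is misread as oxygen. Should Shewanella do the same, her curve would make scavenging look slow or incomplete.

She should add a bright-field image at every time point and outline any crowded patch that has stopped swimming. Dropping those pixels from the conversion serves equally well whether the light is lost to a settled layer or just to a greater number of cells. In the remaining motile zone, oxygen should fall to nearly nothing at the outline.

Her mixed standards do not establish that the patch can be read. For that, she needs to seal and fully deoxygenate two chambers of dye, one with settled cells at patch density and one with none, and obtain zero from her script for each.

I recommend proceeding with rates calculated from the oxygen in the motile zone, and reporting any patch separately as inferred anoxic.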